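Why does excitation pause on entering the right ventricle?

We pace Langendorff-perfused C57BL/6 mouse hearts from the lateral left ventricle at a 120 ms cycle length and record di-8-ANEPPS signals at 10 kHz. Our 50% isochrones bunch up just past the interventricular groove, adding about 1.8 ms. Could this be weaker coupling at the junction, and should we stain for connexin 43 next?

Check your raw right ventricular upstrokes first, because the whole pause could be artifact. Do they jump and then creep upward? That creep, probably septum seen through the thin wall, inflates the amplitude and delays the 50% crossing by around 2 ms.

Redraw the entire map using peak Savitzky–Golay derivative times, with the shortest stable window, making sure the peak sits on the jump. This removes only about half the error. Those numbers aren't firmly established, so verify any leftover pause against the steepest downstroke of unipolar electrograms before ordering antibodies.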